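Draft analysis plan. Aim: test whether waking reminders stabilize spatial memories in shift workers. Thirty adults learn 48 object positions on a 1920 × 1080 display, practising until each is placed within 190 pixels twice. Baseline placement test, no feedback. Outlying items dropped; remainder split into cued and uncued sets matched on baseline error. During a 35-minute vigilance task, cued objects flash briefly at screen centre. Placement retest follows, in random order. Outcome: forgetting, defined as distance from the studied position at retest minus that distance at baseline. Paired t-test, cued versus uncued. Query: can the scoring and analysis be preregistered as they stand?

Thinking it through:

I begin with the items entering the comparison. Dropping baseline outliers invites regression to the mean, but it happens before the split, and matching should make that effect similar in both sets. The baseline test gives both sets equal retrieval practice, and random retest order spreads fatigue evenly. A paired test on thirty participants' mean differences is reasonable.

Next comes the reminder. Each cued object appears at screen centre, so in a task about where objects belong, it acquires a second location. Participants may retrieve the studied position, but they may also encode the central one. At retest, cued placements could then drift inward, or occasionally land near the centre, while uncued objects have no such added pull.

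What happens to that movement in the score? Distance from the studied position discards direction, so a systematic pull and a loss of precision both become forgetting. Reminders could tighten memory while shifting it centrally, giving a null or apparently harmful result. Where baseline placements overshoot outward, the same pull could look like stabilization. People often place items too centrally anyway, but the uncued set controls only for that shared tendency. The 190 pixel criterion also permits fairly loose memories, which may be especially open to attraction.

But with training that loose, which position would a reminder stabilize? Someone can pass while consistently misplacing an object, and neither the baseline test nor the flash corrects them. The reminder would presumably preserve their own version, offset included.

Suppose an object sits 120 pixels off at baseline and then slips 50 pixels sideways. It ends up 130 pixels off, so the plan records only 10 pixels of forgetting. Subtracting baseline error looks like the remedy, but direction was discarded before the subtraction. Reminders could prevent that whole slip and seem to do almost nothing.

I would therefore change the scoring before preregistering. Make the primary outcome the distance between each object's retest and baseline placements, and run the paired test on participants' mean uncued minus cued drift, with positive values indicating stabilization. Keep distance from the studied position as secondary, since a stable memory can still be wrong. The same coordinates will show whether cued objects also move toward the centre.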